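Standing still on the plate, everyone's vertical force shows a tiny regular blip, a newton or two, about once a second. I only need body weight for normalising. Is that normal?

Yes, that's normal, and it's almost certainly the heartbeat. Each beat accelerates blood through the aorta, and the plate picks up the body's recoil, known as the ballistocardiogram. A newton or two about once a second is just what you'd expect, and it averages out, so your body weight measurement is fine.

- Zero the plate while it's empty, and let the person settle for a few seconds with their arms relaxed.
- Take the mean vertical force over 5 to 10 seconds of quiet standing, with no special filtering.
- Divide forces by that mean to get body weights, or divide the mean by 9.81 if you need mass in kilograms.

If you'd like to confirm it, take someone's pulse while watching the trace. The blips should keep time with it.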